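Dear colleague,

The steps by which we make or examine a compound can manufacture others that we then take at face value. Bacterial surfactants bearing a single sugar sometimes show a second one in electrospray mass spectra, probably gained from sugar set free in the ion source. The bacterium gets credit for a product it may never have made.

DNA footprinting has its own version. Reactions intended to break strands at guanine and adenine also break them at the thymine analogue aminoallyl-dU, by an unknown route, and the resulting bands can pass for guanines. These cases share no known mechanism, only a procedure less selective than its user assumed. That brings me to your plan.

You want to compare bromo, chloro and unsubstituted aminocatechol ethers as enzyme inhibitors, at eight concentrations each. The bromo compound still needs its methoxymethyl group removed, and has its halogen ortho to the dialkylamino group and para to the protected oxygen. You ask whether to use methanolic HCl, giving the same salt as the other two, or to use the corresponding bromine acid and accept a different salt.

Your acid corresponds to the ion source or the cleavage reagents, and your electron-rich bromide to the molecule that responds unexpectedly. HCl can convert part of it into precisely the two compounds you are comparing it with. Real differences in potency would shrink, and you might decide that the halogen hardly matters. Unlike the spectral ghosts, these impurities would really be in your vial, so careful interpretation cannot rescue the sample.

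Take the second route. The evidence rests on one substrate, but bromination of this ring is probably reversible, and HBr offers it only bromine to take back. Cool a roughly 0.1 M solution in dry methanol to −60 °C and slowly add acetyl bromide, 0.30 mL per mmol. Stir for 30 minutes, continue for about 12 hours at room temperature, and evaporate without aqueous workup. Check by LC-MS that both comparison compounds are absent, and measure the hydrobromide's halide content before calculating your concentrations.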